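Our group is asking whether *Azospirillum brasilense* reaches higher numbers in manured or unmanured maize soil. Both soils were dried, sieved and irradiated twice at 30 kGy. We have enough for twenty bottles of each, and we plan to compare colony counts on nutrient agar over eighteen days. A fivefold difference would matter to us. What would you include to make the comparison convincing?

Above all, include replicate uninoculated bottles of each soil. Repeated irradiation can still spare organisms such as *Deinococcus*, which may rebound after wetting. If they rebound more in one soil, their colonies could mimic a manure effect. Competition could also depress *Azospirillum*, possibly by tenfold. The likelihood is not well established, so test both soils.

Start by incubating moistened samples and plating them periodically, allowing the plates at least seven days. Should either soil yield growth, autoclave both in their final bottles a few days before inoculation and test again. Try 123°C for 20 minutes with 50 g of moist soil per 500 mL bottle.

Then inoculate with washed cells and sample from day zero to the plateau. Handle and plate the uninoculated bottles alongside to the very end, noting the detection limit. Check every colony type by strain-specific PCR.

Multiply each total by the fraction confirmed as *Azospirillum*, and compare these values per gram of dry soil. For net doublings, divide by the day-zero inoculant count and take the base-two logarithm.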